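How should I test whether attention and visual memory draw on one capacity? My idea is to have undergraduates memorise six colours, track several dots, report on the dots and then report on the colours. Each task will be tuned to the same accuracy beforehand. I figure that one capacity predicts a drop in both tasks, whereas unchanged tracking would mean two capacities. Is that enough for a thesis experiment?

Unchanged tracking wouldn't establish two capacities. Your sequence often leaves tracking intact while memory falls, even with matched difficulty.

Instead, display the colours and target cues simultaneously. After the motion, put up both probes at once, and only then pick one question at random. Compare each task with its own single-task baseline, using the same displays. You should see both fall by something like 10 to 20 percentage points.

The tasks might be competing as they are encoded, so two drops won't prove a common store. Frame your thesis as a test of whether they interfere with each other.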